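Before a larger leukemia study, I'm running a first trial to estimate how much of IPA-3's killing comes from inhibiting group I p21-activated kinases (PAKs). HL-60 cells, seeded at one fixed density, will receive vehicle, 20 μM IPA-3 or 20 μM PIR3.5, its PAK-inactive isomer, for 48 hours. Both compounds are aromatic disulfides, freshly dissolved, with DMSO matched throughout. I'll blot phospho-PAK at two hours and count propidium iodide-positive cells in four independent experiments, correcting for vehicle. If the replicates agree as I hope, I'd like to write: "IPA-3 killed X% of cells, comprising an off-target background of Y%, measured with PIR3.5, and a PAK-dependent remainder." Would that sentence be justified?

The proposed sentence requires that IPA-3 inhibits PAK in these cells, that PIR3.5 does not, that the two cause equal off-target killing, and that the two kinds of death can be separated by subtraction.

The phospho-PAK blot addresses the first two, at least at two hours. Matched DMSO, fresh solutions and fixed density remove several sources of variation, and four experiments will indicate precision. None of these establishes equal off-target killing, which rests on the description "inactive isomer".

That description means inactive against PAK. A shared formula and disulfide bond do not ensure equal uptake, serum binding, lifetime in medium or reactivity towards cellular thiols. Indeed, IPA-3 acts covalently through its disulfide, and the rearrangement that abolishes PAK inhibition could also alter its reactions with glutathione and other proteins. At 20 μM for 48 hours, such reactions are a credible cause of death. Fixing cell density equalises the amount supplied per cell, but not the amount that enters or reacts.

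Suppose IPA-3 killed 60% and PIR3.5 killed 10%, with phospho-PAK falling only under IPA-3. The 50-point difference could be entirely PAK-dependent, or it could arise entirely because IPA-3 delivers more thiol damage while incidentally inhibiting PAK. Both explanations predict the same blot and equally consistent replicates. Even with matched damage, PAK inhibition might kill only cells already under that stress, so the two contributions need not add.

The sentence would therefore not be justified, although the trial remains a useful pilot. I recommend running it and reporting: "IPA-3 killed X% of cells and its PAK-inactive isomer killed Y%; the contribution of PAK inhibition remains undetermined." Before building the larger study on a PAK mechanism, test whether a structurally unrelated, non-disulfide group I inhibitor reproduces the killing at comparable PAK suppression. Agreement would support PAK involvement, though it still would not turn X minus Y into a PAK-dependent percentage.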